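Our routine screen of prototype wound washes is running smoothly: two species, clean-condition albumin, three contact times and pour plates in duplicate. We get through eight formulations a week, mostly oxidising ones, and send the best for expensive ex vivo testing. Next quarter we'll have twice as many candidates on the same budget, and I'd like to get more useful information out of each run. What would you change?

I'd add peptone to your soil. Clean albumin lacks exudate's chlorine-consuming peptides, so it can send the wrong washes to ex vivo testing. Albumin plus red cells can overcorrect and reject useful chlorine formulations.

1. Screen everything against both species at one clinically relevant time, say five minutes. Suspend the inoculum in peptone broth, giving final concentrations of 2 g/L peptone and 0.3 g/L albumin. Doubling the candidates then still means a third fewer samples.

2. Use microplate dilutions and 10 µL drop counts, keeping pour plates for finalists that need a lower detection limit.

3. Give the best quarter a time course to 15 minutes, including higher serum loads, then a biofilm and cytotoxicity check.

4. Include a benchmark product every run, and revalidate neutralization with the new soil.

This soil only approximates acute exudate and may not suit non-chlorine oxidisers. First, try it on a few past ex vivo winners and failures, adjusting the soil until it separates them.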